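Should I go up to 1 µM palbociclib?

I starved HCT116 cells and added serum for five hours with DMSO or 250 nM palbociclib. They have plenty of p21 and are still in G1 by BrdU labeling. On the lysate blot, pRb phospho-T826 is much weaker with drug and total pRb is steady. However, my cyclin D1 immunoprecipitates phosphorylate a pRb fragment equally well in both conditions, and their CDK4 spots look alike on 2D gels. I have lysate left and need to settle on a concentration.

Stay at 250 nM. Your lysate blot shows inhibition in the cells, and preserved T172 phosphorylation and activity on cyclin D1 beads are compatible with that. The drug is reversible and should be gone after washing.

The decrease you expected should appear in a p21 precipitate. Although most cyclin D1-CDK4 normally carries p21 here, treated cells seem to hold their active kinase in p21-free complexes, which your cyclin antibody still collects.

Split the leftover lysate among p21, cyclin D1 and cyclin D3 antibodies. For each, report recovered CDK4, cyclin and p21, activity per CDK4, and the most acidic CDK4 spot as a fraction of all CDK4 spots. A loss confined to p21 beads supports your blot, though it cannot identify the inhibited kinase by itself.

Next time, add a roscovitine culture, treated throughout stimulation, to confirm that you can see cyclin-bound phosphorylation fall. The p21-free explanation is an inference from limited evidence. You can test it by clearing p21 first and looking for active cyclin D1 complexes in the supernatant.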